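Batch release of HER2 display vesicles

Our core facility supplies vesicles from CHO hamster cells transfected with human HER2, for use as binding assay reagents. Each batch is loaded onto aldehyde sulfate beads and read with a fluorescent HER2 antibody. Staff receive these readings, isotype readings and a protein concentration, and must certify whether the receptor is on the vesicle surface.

1. Prepare reference vesicles from untransfected CHO cells and preferably another line, both verified to lack human HER2. Use the production protocol and serum-free medium. This matters most, because even receptor-free vesicles can hold enough antibody to outshine isotypes and bare beads.
2. Stain equal protein amounts with the same filtered, titrated conjugate at the same concentration, since unequal loading distorts the comparison. Include a verified positive batch to catch assay failure.
3. Check every antibody against blocked beads carrying no vesicles, as blocking cannot be assumed to protect the latex.
4. When those beads remain bright, try staining and washing vesicles before loading. Retain the reference vesicles in either order, and add an antibody-only sample. Washing at 100,000 × g can retain antibody aggregates, so consider size exclusion for small vesicles.
5. Subtract reference fluorescence from batch fluorescence. Certify only differences that reproducibly exceed the spread among reference preparations, since smaller ones may be background.
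6. Refer marginal batches for immunogold electron microscopy, because cytometry can miss sparse receptor.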